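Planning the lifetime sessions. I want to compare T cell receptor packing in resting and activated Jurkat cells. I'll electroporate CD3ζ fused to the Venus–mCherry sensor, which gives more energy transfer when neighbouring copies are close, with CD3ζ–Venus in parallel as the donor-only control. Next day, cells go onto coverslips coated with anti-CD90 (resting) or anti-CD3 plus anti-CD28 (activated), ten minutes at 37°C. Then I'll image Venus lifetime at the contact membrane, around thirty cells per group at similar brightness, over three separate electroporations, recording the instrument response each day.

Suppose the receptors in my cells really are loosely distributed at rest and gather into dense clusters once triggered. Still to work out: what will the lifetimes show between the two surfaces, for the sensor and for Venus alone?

Let's follow a cell through the session. It has had a night to recover from electroporation and put tagged CD3ζ on its surface. It then settles onto the glass. On anti-CD3 plus anti-CD28, receptors engage within seconds of contact, and the cell spreads and forms clusters over the next few minutes. At ten minutes, we are well placed to see them.

But we need time to collect photons from thirty cells, so will the later ones still be clustered? Triggered receptors can be internalised, and signalling declines over tens of minutes. To erase our difference, most clusters would have to leave the contact. Here the antibody is stuck to the glass and holds engaged receptors where we are imaging, so some weakening is more likely than disappearance. We can keep the stage warm and stagger coverslips to match time since landing.

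Is the cell on anti-CD90 really resting? It feels a surface and has a GPI-anchored protein engaged, which can cause some signalling. However, that would have to pack receptors nearly as tightly as direct CD3 ligation, which is unlikely, and we are taking them to be loosely distributed at rest.

Now let's sit on a Venus molecule. In the sensor, it already transfers some energy to its own mCherry, and clustering adds acceptors on neighbouring copies. In the donor-only construct, its new neighbours are other Venus molecules. Could they shorten its lifetime too? Transfer between identical fluorophores depolarises the emission but leaves the decay essentially unchanged, and local refractive index effects should be small.

We should therefore see a shorter sensor lifetime on the activating surface than on anti-CD90, plausibly by roughly a tenth to a few tenths of a nanosecond, with the lowest values in clusters. Venus alone should stay near 3 ns on both surfaces, longer than the sensor in either condition.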